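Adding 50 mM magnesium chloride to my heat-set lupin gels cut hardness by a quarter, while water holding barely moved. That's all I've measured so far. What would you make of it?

My best guess is that the magnesium is clumping the protein before it heats, leaving a less evenly connected network. At 50 mM you may well be past the dose that strengthens the gel. Unchanged water holding doesn't contradict that, because a gel can lose strength and still retain water, particularly in a gentle spin. With only those two measurements, though, the mechanism is open.

Check pH first, since magnesium chloride usually lowers it in protein slurries and that alone can change hardness. Salt can also raise the denaturation temperature of lupin globulins, so your usual cook may now unfold less protein. And if the slurry thickened, it may be holding bubbles that heat merges into weak spots. Calcium can do this in pulse concentrates, and magnesium in lupin might too, so slice gels made with and without it. If there are more holes with it, try degassing before adding the salt.

Next I'd run 0, 10, 25 and 50 mM at matched pH, with three independent preparations, and include 150 mM sodium chloride to match the top dose's ionic strength. Similar softening with sodium suggests a general salt effect, while softening only with magnesium suggests binding. Give an extra 50 mM set a hotter or longer cook, such as 95 °C for an hour. Recovery there points to incomplete denaturation.

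Your existing compression curves may already help. A lower initial slope suggests a softer network, whereas the same slope with earlier failure suggests brittleness or flaws. Small-strain G′ is a useful cross-check, since holes usually affect it less than hardness. If you just need the firmness back, use less magnesium or slightly more protein.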